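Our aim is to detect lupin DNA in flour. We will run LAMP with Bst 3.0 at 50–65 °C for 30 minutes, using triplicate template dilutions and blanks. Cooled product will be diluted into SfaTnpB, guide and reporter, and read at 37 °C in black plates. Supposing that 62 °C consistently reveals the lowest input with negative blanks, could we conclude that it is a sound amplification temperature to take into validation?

Review: A conventional LAMP scan paired with a moderately heat-tolerant nuclease made me pause. When production and detection must endure the same conditions, favouring yield can cripple a detector that needed very little product. In one pot, SfaTnpB can fall silent at 54 °C and above, possibly from heat or excess amplicon, and does best near 48 °C.

That compromise arises only if the nuclease is present during amplification. Yours meets cooled, diluted product at its preferred temperature, and your ranking already rests on the final reporter signal. The conclusion would therefore hold. Run the 50–65 °C scan as written and, if 62 °C wins, carry it forward to the flour extracts.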